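The logrank test is designed to detect differences in survival. In nematodes kept at 25°C, however, diet mainly changes early mortality, and later deaths dilute or reverse the difference. Summed across the lifespan, the test can miss a real benefit.

Total body bending can fail similarly as a measure of worm behaviour. It combines undulation with turning, and one tends to grow as the other fades, so the total may barely register a change of gait. In each case, adding unlike responses conceals them.

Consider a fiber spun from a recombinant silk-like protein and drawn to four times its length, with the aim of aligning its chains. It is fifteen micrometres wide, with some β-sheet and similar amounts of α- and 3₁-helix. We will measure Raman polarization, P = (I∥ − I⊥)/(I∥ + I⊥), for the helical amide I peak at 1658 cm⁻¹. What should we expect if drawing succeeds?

Once again, one number covers two components, and it will shrink if they disagree. The helix types take the place of early and late deaths, or of undulation and turning. Their calculated values for perfect axial alignment are about +0.71 (α) and −0.73 (3₁). If they contribute equal intensities,

P = 0.5(0.71) + 0.5(−0.73) = −0.01.

Successful drawing could thus be mistaken for failure. Such cancellation is inferred in one silk, and remains a suspicion for this material.

Deaths can be sorted by age, but these helices overlap within one peak, so the check requires other bands. Amide III cancels at a different composition, and should stay positive for this mixture. Fit both spectra over 1150–1750 cm⁻¹ with shared peak positions and widths, and obtain P at 1266, 1241 and 1416 cm⁻¹. Because β-sheets also polarize 1241, look to 1266 and 1416 for evidence of helix alignment. Describe the helices as apparently random only when all four bands are convincingly unpolarized.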